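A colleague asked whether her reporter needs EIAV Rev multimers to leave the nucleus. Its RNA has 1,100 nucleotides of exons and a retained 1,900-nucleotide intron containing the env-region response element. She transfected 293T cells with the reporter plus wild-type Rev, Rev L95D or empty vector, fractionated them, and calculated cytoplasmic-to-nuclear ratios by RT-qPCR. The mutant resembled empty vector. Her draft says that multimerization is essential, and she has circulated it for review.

The conclusion does not yet follow, chiefly because of the mutant. L95D damages nuclear localization as well as self-association, even though it lies far from the known localization signal. It would look inactive even if this reporter tolerated poor multimerization. I recommend repeating the work as follows.

1. Replace the mutant. Find the residue by alignment to your strain, and fuse an SV40 nuclear localization signal (NLS) to full-length L95D just before the stop codon. This remains severely defective in multimerization and best tests whether that property is dispensable. Localization recovers only partly, so modest losses are ambiguous. Alternatively, E109K localizes normally and makes a defect easier to attribute, but its residual self-association can hide dependence. The substitution should be lysine specifically.

2. Count the retained intron. The exported RNA is 3,000 nucleotides long. With this element, expect E109K to work nearly normally around 2,000 and poorly around 5,000, so either outcome is plausible. No cutoff holds across elements. To examine length, extend the RNA without changing its protein product or single response element.

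3. Validate in these cells. Check localization by immunofluorescence and self-association by co-immunoprecipitating differently tagged copies. A short Rev-dependent control should stay active and a long one should suffer. If both fail, suspect a general defect. Add wild-type Rev with the same NLS if resources allow.

4. Titrate Rev. Measure cytoplasmic, nuclear and total RNA for every transcript, with wild-type and no-Rev controls. Unexported RNA probably decays, so ratios alone can understate a defect.

5. Claim dependence only if the reporter's deficit clearly exceeds the short control's, and only for this transcript.

This approach rests on two mostly overexpressed mutants, and length has not been separated from the number of inhibitory RNA elements. Preserved export would not prove that Rev works as a monomer.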